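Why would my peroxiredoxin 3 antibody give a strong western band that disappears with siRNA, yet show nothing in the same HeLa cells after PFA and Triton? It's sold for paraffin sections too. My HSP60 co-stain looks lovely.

Most likely the epitope is hidden in the fixed protein. Peroxiredoxin 3 forms oligomeric rings in the crowded mitochondrial matrix, whereas both westerns and heat-retrieved paraffin sections present denatured protein. Your siRNA result confirms specificity on blots, and HSP60 shows that antibodies can reach the matrix.

I'd compare these on spare coverslips:

- Heat retrieval is the best bet. After PFA, heat in 10 mM sodium citrate, pH 6, at 95°C for 10 minutes, cool for 20 minutes, then permeabilize and stain. Use Tris-EDTA, pH 9, if the paraffin protocol specifies it. Coated coverslips help keep the cells attached.
- Methanol fixation for 10 minutes at -20°C avoids crosslinks and partly unfolds proteins, although mitochondrial shape may suffer.
- More primary may help if you carried over the western dilution. Try 1:50 and 1:200 overnight at 4°C.

If those fail, try stronger denaturation. Replace Triton with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9, then heat at 95°C for 5 minutes, cool and wash well in PBS. This doesn't work everywhere, so check on one coverslip that the cells and HSP60 pattern survive.

Also test the peroxiredoxin channel's secondary with a working primary from the same host, since HSP60 doesn't control for it. Include siRNA cells in each trial, because retrieval can reveal nonspecific staining too. Real signal should overlap HSP60 and fade with knockdown.

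If everything stays blank, switch to an antibody with knockout-validated immunofluorescence, or express the protein with a small C-terminal tag, which leaves its mitochondrial targeting sequence intact.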